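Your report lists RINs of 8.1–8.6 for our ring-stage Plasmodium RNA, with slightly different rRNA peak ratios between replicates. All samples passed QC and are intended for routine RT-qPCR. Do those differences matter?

No, small differences in rRNA peak ratio do not matter for routine RT-qPCR when RINs are 8.1 to 8.6. Your RNA is of good, consistent quality, and you can go ahead with all the samples.

The ratio varies with loading, heat denaturation and how the software draws the baseline. Ring-stage preparations also contain relatively little parasite RNA, so traces of host rRNA can shift it. Short qPCR amplicons are insensitive to variation on this scale.

The usual setup is all you need:

- Treat with DNase and include no-RT controls, since many Plasmodium assays do not span an intron.
- Reverse transcribe equal amounts, typically 100 to 500 ng, in one batch using random hexamers.
- Use amplicons of about 80 to 150 bp, with primer efficiencies of 90 to 110%.
- Normalise to two parasite reference genes, such as seryl-tRNA synthetase and fructose-bisphosphate aldolase for P. falciparum, which also corrects for any host RNA.

If replicates later disagree, check harvest timing first, because a few hours' difference in ring age can change expression substantially.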